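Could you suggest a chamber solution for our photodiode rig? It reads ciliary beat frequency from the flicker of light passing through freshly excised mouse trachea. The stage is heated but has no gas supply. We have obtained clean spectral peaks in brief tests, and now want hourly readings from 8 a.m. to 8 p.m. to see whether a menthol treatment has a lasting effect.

Dissect and record in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, holding at 37.5 °C. This sustains beating for twelve hours without added calcium, magnesium or buffer. Ordinary saline fails within hours, and even with potassium, cilia slow unless glucose is present. With glucose, expect frequency to climb by roughly a third, whatever the detector, so compare menthol with untreated tissue from the same mouse at each hour. Evidence is limited, so pilot a full day, checking flow, viability and pH. Add calcium if the response you are studying requires it.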